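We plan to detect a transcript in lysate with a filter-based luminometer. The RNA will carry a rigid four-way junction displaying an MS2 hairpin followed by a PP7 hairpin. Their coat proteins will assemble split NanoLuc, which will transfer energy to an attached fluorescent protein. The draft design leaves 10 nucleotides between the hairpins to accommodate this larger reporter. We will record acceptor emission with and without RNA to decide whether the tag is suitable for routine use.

The 10-nucleotide spacer sits in a rigid junction, one nucleotide from a length known to fail. With plain split NanoLuc on the established MS2/PP7 scaffold in lysate, 3 nucleotides is bright, 11 is dark and 21 gives partial signal. Allowing room for the proteins therefore does not ensure that they will assemble. The reporter matters too, since energy-transfer versions carrying a fluorescent protein prefer 5 nucleotides to 3. We will treat 5 as the leading candidate and select by measurement.

1. We will prepare the draft tag and versions with spacers of 3, 5, 7, 11 and 21 nucleotides. MS2 will stay first, as the reverse order abolishes signal in the established tag. If we alter the junction itself, we will make both orders.

2. We will titrate RNA into a fixed amount of reporter lysate. Excess RNA lowers signal, so we will choose a working amount below the point where output falls.

3. We will compare all tags at that same molar amount, using identical filters and acquisition settings.

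4. We will include lysate without RNA, a binding-defective tag and a flexible tag. The first two define background, and the third shows whether the reporter can respond to RNA.

5. We will rank tags by acceptor emission divided by the no-RNA value, and confirm that candidates also clearly exceed the binding-defective control.

6. If only the flexible tag responds, we will use it or redesign the junction. If nothing responds, we will check the reporter and RNA amounts.

We will report dark tags without assigning a cause. Helical twist probably turns the halves apart at some lengths, but misfolding is also possible, and this comparison cannot distinguish them.

We will retain the 10-nucleotide design if it is near the brightest and well above both negative controls. Otherwise, we will adopt the brightest tag.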